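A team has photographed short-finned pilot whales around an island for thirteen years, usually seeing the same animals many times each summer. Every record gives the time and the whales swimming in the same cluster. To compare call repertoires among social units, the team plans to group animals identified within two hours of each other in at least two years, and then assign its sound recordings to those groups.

Links drawn from pooled sightings can only accumulate, whereas the company an animal keeps can change from year to year.

**Question 1. How could the planned list distort the comparison of calls?**

Two units that gradually merge can satisfy the rule years before they become constant companions. Their early recordings would then be combined, making two repertoires look like one varied repertoire. Matrilines that are often apart could also be lumped unnoticed. Checking whether a unit hangs on a single link is insufficient, since occasional meetings over thirteen years can link many pairs.

**Question 2. What should the team calculate before fixing membership?**

It should use the rule to form provisional units, ignoring the calls, and then examine each well-observed year separately. Using days as sampling periods, it calculates the half-weight index, 2x/(a+b), for every pair within a unit. Here x is the number of days in the same coordinated cluster, and a and b are the days each animal was identified.

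Each yearly network is then divided by eigenvector-based modularity. A value above about 0.3 suggests real subdivision, and any animal with an absolute eigenvector value below 0.1 has an uncertain placement. Most importantly, the team tabulates how many days the resulting subsets spent together and apart in each year.

**Question 3. How should that table change the list, and how firm is the decision?**

A sustained climb from separation to almost constant company indicates a merger, so the original units stay separate and the timing is recorded. Irregular rises and falls call for one unit with labelled modules. There is no validated boundary between these outcomes, so repertoires should be compared with the subsets both combined and separated. Finding no division in a thinly sampled summer does not show cohesion. The approach rests on limited sperm whale evidence, and the team should check that its cluster definition suits pilot whales.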